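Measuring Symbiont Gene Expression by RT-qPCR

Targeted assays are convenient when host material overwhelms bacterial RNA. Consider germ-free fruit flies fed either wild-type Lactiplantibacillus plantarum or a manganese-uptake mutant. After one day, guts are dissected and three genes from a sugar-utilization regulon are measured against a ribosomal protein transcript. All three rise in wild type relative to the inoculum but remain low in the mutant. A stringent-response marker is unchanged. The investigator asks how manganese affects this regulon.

The usual approach reads these normalized differences as specific regulation, but transcript ratios cannot show whether a cell remains capable of induction. Quiescence can leave both reference and starvation markers looking normal. First introduce an unrelated inducible fluorescent reporter into both strains and validate it in culture. Give flies inducer or vehicle shortly after colonization or at one day. Determine the responding fraction of independently labeled bacteria, alongside viable counts. If only the mutant loses its response while staying alive, it is quiescent. If both keep responding, investigate regulation. Without a wild-type response, the assay is uninformative.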